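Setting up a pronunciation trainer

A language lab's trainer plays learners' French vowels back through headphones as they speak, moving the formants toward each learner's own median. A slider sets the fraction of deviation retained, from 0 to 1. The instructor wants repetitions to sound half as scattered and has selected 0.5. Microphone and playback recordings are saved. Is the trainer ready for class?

Probably not. Tracking and filtering errors can rival natural vowel scatter, so even 0 may leave about half. This amount is not established across devices, so test yours at 0.

Measure both recordings with an independent offline tracker over matching windows. Convert F1 and F2 to cents, c = 1200 × log2(F / baseline median), and calculate each token's distance, sqrt(c1² + c2²). Divide each learner's mean playback distance by their mean microphone distance. Confirm that setting 1 gives roughly 1, and move up from 0 only if its ratio is clearly below 0.5.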